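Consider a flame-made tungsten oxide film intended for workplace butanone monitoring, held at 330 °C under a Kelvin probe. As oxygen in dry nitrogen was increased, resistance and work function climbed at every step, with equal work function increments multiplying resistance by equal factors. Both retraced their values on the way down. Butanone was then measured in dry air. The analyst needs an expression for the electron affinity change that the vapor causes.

The oxygen response is monotonic, reversible and log-linear, which qualifies it as a reference. Calibration breaks down when that relation folds back, as it can on undoped γ-WO3, possibly from molecularly adsorbed oxygen. This film shows no such behavior, so the standard derivation applies.

For an unchanged bulk, Δφ = qΔVs + Δχ. Barrier-limited conduction gives qΔVs = m_ref·kT·Δln R, so the gradient of φ against ln R under oxygen supplies m_ref·kT. Subtracting the band-bending term from each butanone reading leaves

Δχ = Δφ − m_ref·kT·ln(R/R_air).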